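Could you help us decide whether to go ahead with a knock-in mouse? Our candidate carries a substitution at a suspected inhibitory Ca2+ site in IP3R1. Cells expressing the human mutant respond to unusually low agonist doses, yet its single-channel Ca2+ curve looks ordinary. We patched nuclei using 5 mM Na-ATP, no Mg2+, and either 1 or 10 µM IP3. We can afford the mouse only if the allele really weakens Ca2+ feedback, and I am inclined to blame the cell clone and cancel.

Cancelling now could discard the very allele you want. Your pipette held free ATP at about thirty times its EC50 of roughly 150 µM. Under that load, a mutant with weakened inhibition can close as well as wild type does. Agreement between your IP3 doses is no reassurance, since the concealment persists at both. I would do the following before deciding.

1. Redo the comparison at 100 µM Na-ATP and 1 µM IP3, still without Mg2+. Base the decision chiefly on this condition. Peak open probability should be nearly as high as before.
2. Prepare 0.05, 0.2, 1, 10, 30, 100 and 300 µM free Ca2+ with a suitable chelator. Recalculate and measure the concentrations at each ATP level, as your old recipes relied partly on ATP binding Ca2+.
3. Find where wild-type activity falls. Expect this at higher Ca2+ than before, extend the range if necessary, and put most replicates there.
4. Run 5 mM ATP again on the same preparations to establish ATP dependence. Confirm any genotype difference at 10 µM IP3.
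5. Fit activation and inhibition individually to Po = A2 + (A1 − A2)/(1 + ([Ca2+]/K)^p), where Po is open probability, A1 and A2 are asymptotes, K is the half-maximal concentration and p is the slope.
6. Make sure that the mutant is silent without IP3.
7. Address your clone worry using cells matched for receptor expression. Look for heightened agonist sensitivity, spontaneous puffs and slower puff decay.

If activation is preserved and the mutant stays more active along the falling limb at low ATP, you have evidence of selectively weakened feedback, even if the 5 mM curves coincide again. If only the cells differ, review the pipette conditions before abandoning the site.

This advice rests on limited recordings of one site in human type 1 homotetramers. Mouse tissues also contain other subtypes, so it cannot guarantee an animal phenotype.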